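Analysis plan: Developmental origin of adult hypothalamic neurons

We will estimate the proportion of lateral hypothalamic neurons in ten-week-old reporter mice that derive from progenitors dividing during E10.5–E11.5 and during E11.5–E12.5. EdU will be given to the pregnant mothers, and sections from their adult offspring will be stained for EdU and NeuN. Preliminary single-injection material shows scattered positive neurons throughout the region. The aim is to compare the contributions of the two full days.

Schedules will be chosen for pup survival, with coverage measured afterward. Injecting every four hours on both days would minimize missed S phases, but could eliminate the later group through stillbirth and abandonment.

Separate ICR dams, mated to reporter males, will cover each window at 15 mg/kg intraperitoneally. The earlier group will receive six injections four hours apart, with breeding allowing for roughly 40% pup loss. The later group will receive four injections six hours apart. Because survival on that schedule is poorly quantified, and tolerance appears to vary by stage, pilot litters for both windows will be followed through nursing. Heavy losses will prompt fewer, more widely spaced injections. Reducing the dose alone is untested.

Labeled density at birth will be compared with single-injection controls, since cortical experience may not carry over. Adult coverage will be EdU and NeuN double-positive cells divided by all NeuN-positive cells, sampled at several rostrocaudal levels and summarized by litter. We will report survival and schedule alongside each estimate. Summed coverage will not establish saturation, because inherited label lets windows overlap.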